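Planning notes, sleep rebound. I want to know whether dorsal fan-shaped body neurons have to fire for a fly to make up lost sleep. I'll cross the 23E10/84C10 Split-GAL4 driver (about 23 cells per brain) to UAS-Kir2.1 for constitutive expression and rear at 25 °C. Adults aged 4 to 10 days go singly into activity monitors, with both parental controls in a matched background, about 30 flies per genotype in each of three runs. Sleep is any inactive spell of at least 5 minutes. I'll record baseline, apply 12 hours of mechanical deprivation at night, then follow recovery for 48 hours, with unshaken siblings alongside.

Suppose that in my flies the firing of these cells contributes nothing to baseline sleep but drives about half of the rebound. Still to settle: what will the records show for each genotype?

If this experiment gave the wrong answer despite well-behaved controls, the fault would lie in something unique to flies carrying both transgenes. Parental lines cover insertions and background, and unshaken siblings cover drift, but neither reveals what lifelong Kir2.1 has done to the circuit.

One possibility is that the neurons die or grow abnormally. Kir2.1 holds the membrane near the potassium equilibrium potential, and fly central neurons generally survive this and keep their gross projections. Even cell loss would remove the same firing that silencing removes. To change the result, damage would have to disturb other sleep circuits or some function independent of firing, which is unlikely with about 23 targeted cells. Co-expressed GFP would check the anatomy if that claim became important.

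A second route is a falsely normal rebound, because silencing is incomplete or the circuit compensates during development. Sleep pressure raises the excitability of these cells, but a strongly expressed potassium conductance should still oppose spiking effectively. Compensation would have to replace most of their contribution to hide a twofold difference. That is possible, but nothing here points to it, and adult-only silencing would mainly be a follow-up to a null result.

Finally, the genotypes might lose different amounts of sleep during shaking. Equal baselines make this unlikely to produce a twofold difference, and the monitors record the loss, so recovery can be expressed as a fraction of it.

The records should therefore show similar baseline sleep in all three genotypes and stable sleep in unshaken siblings. Both parental controls should rebound normally, mostly on the first recovery day. The Kir2.1 flies should regain about half as much, with the cumulative gap persisting through 48 hours. As a rough illustration, if controls recover 40% of lost sleep, silenced flies will recover about 20%, indicating that firing is needed for full rebound but not for all of it.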